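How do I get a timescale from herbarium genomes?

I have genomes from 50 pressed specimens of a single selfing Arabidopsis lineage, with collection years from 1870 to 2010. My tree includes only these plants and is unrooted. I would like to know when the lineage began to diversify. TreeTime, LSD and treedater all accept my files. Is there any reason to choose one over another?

Yes. Choose treedater or LSD with root search enabled, or BactDating with `updateRoot=TRUE`, because they find the root while fitting the dates. TreeTime picks it by root-to-tip regression, which overlooks shared ancestry. A wrong pick leaves branch durations at odds with their mutations, however good R² looks. As a rough guide, two to four in ten strictly clock-like datasets fail model checks that way, versus a few in a hundred with joint estimation. Those proportions are uncertain for herbarium material, so check your dated tree in DiagnoDating.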